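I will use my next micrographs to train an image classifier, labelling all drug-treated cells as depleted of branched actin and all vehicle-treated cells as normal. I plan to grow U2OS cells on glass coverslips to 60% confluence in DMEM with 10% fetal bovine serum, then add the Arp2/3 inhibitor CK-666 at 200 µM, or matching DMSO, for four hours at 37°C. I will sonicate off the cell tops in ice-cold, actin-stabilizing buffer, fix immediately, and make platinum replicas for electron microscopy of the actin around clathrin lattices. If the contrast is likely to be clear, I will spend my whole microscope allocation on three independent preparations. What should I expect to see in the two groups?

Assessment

Sonication exposes the lattices but can also tear actin away, and cold buffer can disturb the cytoskeleton. Stabilization and immediate fixation should limit both, and the groups are handled alike, so I doubt either would erase a strong contrast. DMSO can affect membranes, but it is matched too.

CK-666 reversibly holds Arp2/3 in its inactive shape, without dismantling existing branches. Four hours allows many rounds of actin turnover, so old branches should be gone, but it also lets cells settle into a new balance. Taking half-inhibition as roughly 4 to 20 µM, simple binding at 200 µM leaves about 2 to 9% of the complex uninhibited. As networks elsewhere shrink, actin monomers and Arp2/3 become available to sites where activators are concentrated, including clathrin lattice edges. Slower endocytosis could also give each lattice longer to accumulate branches. Local branch numbers therefore need not fall as far as overall activity.

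The serum does more than keep the cells healthy. Its albumin can bind hydrophobic drugs, although 10% serum supplies only about 40 µM, so binding alone should not neutralize this dose. More importantly, its growth factors keep stimulating Rac, Cdc42 and receptor uptake, recruiting the activators that push Arp2/3 towards its active shape. The drug would be working against that stimulus throughout, at the very structures being photographed. Cells could lose their lamellipodia while retaining branched actin beside clathrin.

That would undermine the labels. Many normal lattices have little adjacent actin anyway, so bare controls would be called normal while treated lattices with branches would be called depleted. The classifier might learn lattice shape or preparation quality instead.

I expect patchy branched actin in controls and see a serious risk that much of it persists in treated cells. I consider substantial overlap more likely than clean separation, though I am unsure of its extent. Before committing the allocation, run one small pilot comparing drug and vehicle with and without serum, and base training labels on blinded scoring of visible branches.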